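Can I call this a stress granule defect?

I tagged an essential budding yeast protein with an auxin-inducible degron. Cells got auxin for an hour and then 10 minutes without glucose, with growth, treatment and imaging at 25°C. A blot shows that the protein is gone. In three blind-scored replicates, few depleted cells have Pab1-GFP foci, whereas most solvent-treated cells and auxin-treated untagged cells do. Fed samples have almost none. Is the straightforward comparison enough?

Yes. An hour of inactivation becomes a concern when it is spent at 37°C, as with temperature-sensitive alleles, because that heat can itself suppress starvation granules. Your cells stayed at 25°C, and the treated untagged strain responds well, so keep your schedule.

Subtract the fed percentage of cells with foci from the starved percentage in each replicate, then compare depleted cells with your controls as usual. You can report that the protein is needed for normal granule formation at 10 minutes of glucose withdrawal.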